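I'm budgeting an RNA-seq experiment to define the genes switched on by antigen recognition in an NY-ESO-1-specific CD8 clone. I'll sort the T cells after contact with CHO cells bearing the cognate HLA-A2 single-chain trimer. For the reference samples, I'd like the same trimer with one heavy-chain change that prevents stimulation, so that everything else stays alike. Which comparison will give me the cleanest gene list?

Best answer: The usual instinct is to compare wild type with K66A. That mutation silences many HLA-A2-restricted receptors, but it remains an agonist for a hepatitis B-specific line. If your clone also tolerates it, antigen-driven genes will rise in both groups and shrink or vanish from your list.

I would build V152E first, numbered on the mature heavy chain. In trimers on CHO cells, it abolishes activation of that line and of an unrelated receptor. Its edge over K66A rests on that single line, and its effect on your clone is unknown, so check it before paying for libraries.

Put the mutation in the NY-ESO-1 trimer, transfect it in parallel with wild type, and match total surface HLA-A2. After three hours with your clone, measure CD107a, IFN-γ and TNF. You want a clear wild-type response and a mutant response like that to untransfected cells. If some activity persists, screen other helix substitutions.

Confirm the silent mutant in stable clones, and use those as your sequencing reference.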